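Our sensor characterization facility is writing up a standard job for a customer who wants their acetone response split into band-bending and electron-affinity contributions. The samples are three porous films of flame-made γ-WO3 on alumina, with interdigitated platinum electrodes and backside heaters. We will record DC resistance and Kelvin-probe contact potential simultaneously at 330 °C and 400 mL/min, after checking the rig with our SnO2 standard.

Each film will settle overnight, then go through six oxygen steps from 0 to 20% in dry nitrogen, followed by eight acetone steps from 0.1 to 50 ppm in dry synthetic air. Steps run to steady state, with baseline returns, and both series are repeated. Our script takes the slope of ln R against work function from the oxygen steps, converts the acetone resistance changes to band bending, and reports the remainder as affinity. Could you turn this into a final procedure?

Your measurement sequence is sound, but the conversion may mislead on WO3. The script assumes that oxygen changes only band bending, leaving electron affinity and the bulk Fermi level position fixed. That is a workable approximation for SnO2. WO3 gives up lattice oxygen more readily, and at 330 °C in nitrogen there is almost nothing to replace it. The lowest steps could therefore create vacancies that alter both the surface dipole and the doping of these small grains, increasingly so the longer you wait for steady state.

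The fitted slope would then contain part of the effect you want to isolate. Applied to acetone in air, it could produce a smooth but false affinity term, or hide a real one. I consider this a substantial risk, though I cannot predict its size. Repeats would not expose reversible reduction, and the SnO2 check only validates the rig.

Acetone itself cannot exhaust the gas-phase oxygen, since burning 50 ppm takes just 200 ppm out of 20%. Some acetone may burn on the platinum, but that mainly shifts the concentration axis for both signals together. Water formed by combustion could change surface dipoles, which is a legitimate part of the response. Higher acetone steps may, however, push resistance well below the range covered by oxygen-rich calibration points.

Keep the rig check, settling, temperature, flow, acetone series and repeats, but settle in air and run the oxygen steps at 20, 10, 5, 2, 1 and 0.5%, leaving pure nitrogen until all other measurements are finished and out of the fit. Have the script report a split only where that fit is linear, reversible and no steeper than about 1/kT, or 19 per eV, and covers the measured resistance. Label that split as conditional on constant affinity during calibration, and elsewhere report only resistance and work-function changes.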